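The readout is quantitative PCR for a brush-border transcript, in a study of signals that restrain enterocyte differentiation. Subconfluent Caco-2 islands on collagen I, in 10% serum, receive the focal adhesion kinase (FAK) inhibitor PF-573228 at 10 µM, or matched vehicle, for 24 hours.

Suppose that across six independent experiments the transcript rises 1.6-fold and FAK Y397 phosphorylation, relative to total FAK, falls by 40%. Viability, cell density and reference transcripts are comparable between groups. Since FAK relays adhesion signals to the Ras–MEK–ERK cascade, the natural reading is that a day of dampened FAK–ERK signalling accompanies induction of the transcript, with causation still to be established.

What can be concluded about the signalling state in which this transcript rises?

The proposed reading requires that the transcript rises, that FAK is inhibited, that ERK activity falls with it, and that this suppression lasts through the day. The first is supported by six experiments, with comparable viability, density and reference transcripts arguing against toxicity, crowding and a normalisation artefact. The second is supported in part, since Y397 phosphorylation falls by 40%, leaving 60% of the control signal.

The fall in ERK activity, however, has not been measured. It is inferred from FAK's place in a pathway, which works only if FAK is a limiting input to ERK in these cultures. These are subconfluent cells in 10% serum, whose growth factors can drive Ras–MEK–ERK through their own receptors, and integrins engaged on collagen also have routes to ERK that bypass FAK. Partial loss of FAK autophosphorylation could therefore leave ERK largely untouched.

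Duration is a further difficulty. Even if ERK dips when the drug is added, that dip relieves ERK's negative feedback on upstream components, so activity can recover or overshoot within hours. A FAK measurement at harvest cannot reconstruct that history. Nor does the high dose guarantee suppression, because 10 µM is well above the concentration needed to inhibit purified FAK and carries a risk of effects on other kinases that could move ERK in either direction.

The transcript cannot fill the gap either. Reduced ERK activity is a plausible route to differentiation, but it is not the only one, and using the induction as evidence for it would be circular. Leaving causation open does not solve the problem, since saying that dampened FAK–ERK signalling accompanies induction already asserts that ERK went down. The same results could arise with ERK suppressed, unchanged or elevated for most of the treatment.

The supportable conclusion is that the transcript rises 1.6-fold after 24 hours of PF-573228, alongside partially reduced FAK Y397 phosphorylation at the time sampled, with the state of ERK unknown. I would report it in those terms. Before ERK is named in the interpretation, I would ask for one addition: a time course of phosphorylated relative to total ERK, alongside FAK Y397, at roughly 1, 6 and 24 hours against time-matched vehicle in the same serum conditions.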